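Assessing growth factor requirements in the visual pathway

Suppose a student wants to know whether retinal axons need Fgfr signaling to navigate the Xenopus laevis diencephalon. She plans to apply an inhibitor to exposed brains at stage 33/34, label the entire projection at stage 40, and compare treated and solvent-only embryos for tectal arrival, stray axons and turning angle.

Her scores need one addition. Fgfr inhibition can halt many axons at the mid-diencephalic turn while their neighbors continue to the tectum. Arrival and misrouting scores can then look normal, and an angle drawn along the continuing axons may too. Width reveals the loss, because a tract that ordinarily stays about equally broad becomes roughly half as wide.

Working blind on lateral images, she should measure perpendicularly across the turn (W1) and at the widest point beyond it (W2). She should compare W2/W1 with controls for all well-filled brains before declaring guidance intact.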